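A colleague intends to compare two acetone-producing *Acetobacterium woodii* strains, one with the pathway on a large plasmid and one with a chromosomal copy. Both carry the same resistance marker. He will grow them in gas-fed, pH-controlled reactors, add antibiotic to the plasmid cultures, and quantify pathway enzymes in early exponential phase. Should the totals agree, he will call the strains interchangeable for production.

He should run every culture until acetone levels off and compare final titers, with gas, pH and antibiotic the same for both strains. He should also take a second enzyme sample as each enters stationary phase. In *Clostridium ljungdahlii* carrying the Hex#15 pathway on CO2/H2, plasmid and chromosomal enzyme totals can agree early and later differ nearly threefold, so an early match can conceal the better producer. That is grounds for checking in *A. woodii*. I recommend revising the plan this way and keeping whichever strain finishes with more acetone.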